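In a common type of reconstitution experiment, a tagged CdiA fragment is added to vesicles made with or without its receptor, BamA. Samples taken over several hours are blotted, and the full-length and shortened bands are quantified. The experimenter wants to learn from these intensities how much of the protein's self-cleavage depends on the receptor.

A cleaved band reflects docking, insertion and then cutting. CdiA apparently inserts itself after docking, so the bilayer must suit CdiA, whether or not it suits BamA-catalysed folding. Now define f = cleaved/(cleaved + uncleaved). The receptor's contribution is f with BamA minus f without. E. coli polar extract supports folding but leaves even the first term undetectable, so suppressing background gains nothing. Only saturated C10–C14 phosphatidylcholines are known to work. It follows that you should use the best, DMPC, alongside empty liposomes. After four hours at 25 °C, expect roughly 0.7 against 0.1.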